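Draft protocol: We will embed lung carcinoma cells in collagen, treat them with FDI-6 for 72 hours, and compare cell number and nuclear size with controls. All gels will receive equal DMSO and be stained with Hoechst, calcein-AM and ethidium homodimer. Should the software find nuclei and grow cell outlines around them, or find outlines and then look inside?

Comments: Solvent toxicity is the obvious concern, but matched DMSO accounts for it. More troubling is that one option recognises cells by a feature the drug may alter. Any such rule tends to exclude the cells that change most. Brain immune cells lacking an actin regulator from development offer an example: some lose much of the surface marker used to select them, for unproven reasons, and risk being discarded.

Starting from nuclei could likewise exaggerate cell loss while hiding nuclear damage. High-dose FDI-6 can leave about half of renal carcinoma cells without a Hoechst-visible nucleus, and ethidium may not reveal them. The reason is unknown, and your lung cells may differ, but starting from outlines will let you tell.

1. Stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst for the last 8 minutes.
2. Segment calcein bodies without nuclear seeds, and add ethidium-positive cells.
3. Report total cells and the fractions whose nuclei are intact, fragmented or undetectable.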